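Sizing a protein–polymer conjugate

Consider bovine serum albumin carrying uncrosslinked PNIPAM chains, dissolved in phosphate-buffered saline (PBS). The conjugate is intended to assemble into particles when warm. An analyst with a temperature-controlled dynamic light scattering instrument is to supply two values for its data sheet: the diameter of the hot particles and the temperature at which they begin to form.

Protein–PNIPAM conjugates in PBS form smaller particles when heated faster. A programme of steps and holds therefore gives a larger diameter than a direct jump to the same temperature.

Why should speed matter? Rapid heating may start a greater number of smaller globules, or it may give sticky chains less time to join. Either is only a possibility, and the procedure is the same whichever applies.

At a fixed concentration, measure at 25 °C, heat without pausing to 60 °C, and read promptly after a set delay. Do not wait for a steady value. Free PNIPAM in PBS aggregates for hours at 70 °C, so a rising conjugate diameter may also be aggregation. Compare any rise with a control in water, then cool to see whether the initial distribution returns. Use a fresh portion to find the transition, for instance in 1 °C increments from 30 to 36 °C.

On the data sheet, enter the stepped transition temperature and the jump diameter, together with the achieved rate, size weighting, medium and time since heating.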